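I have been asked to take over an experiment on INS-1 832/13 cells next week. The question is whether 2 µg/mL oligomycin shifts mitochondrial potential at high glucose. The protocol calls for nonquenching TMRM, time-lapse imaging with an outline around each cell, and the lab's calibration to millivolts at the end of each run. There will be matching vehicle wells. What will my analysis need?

Oligomycin at high glucose reminds me of the false hyperpolarization seen with quench-mode rhodamine 123. There, the mitochondria dim when their fluorescence is assumed constant, and the response has to be read from a mitochondria-free part of the nucleus.

My protocol uses calibrated, nonquenching TMRM, though, which makes no such assumption and needs no nuclear region. I expect no further hyperpolarization from oligomycin in this line at high glucose. I will keep the whole-cell outlines, run the usual calibration, and compare the millivolt changes between drug and vehicle wells.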